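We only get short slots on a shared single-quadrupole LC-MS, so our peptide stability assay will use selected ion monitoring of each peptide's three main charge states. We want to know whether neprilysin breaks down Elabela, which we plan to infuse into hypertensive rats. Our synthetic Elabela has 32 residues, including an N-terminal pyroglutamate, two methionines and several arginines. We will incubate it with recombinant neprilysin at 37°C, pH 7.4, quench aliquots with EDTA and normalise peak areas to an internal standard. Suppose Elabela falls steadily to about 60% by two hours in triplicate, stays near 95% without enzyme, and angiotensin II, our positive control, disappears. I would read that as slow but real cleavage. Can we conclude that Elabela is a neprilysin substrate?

Selected ion monitoring tells me how much peptide remains at the intact mass. Cleavage lowers that signal, but so does anything that changes the mass or removes peptide from solution, and I won't see what it became.

This arginine-rich peptide could stick to tubes, but 95% recovery without enzyme argues against that. Following three charge states limits errors from a shifting charge distribution, and ion suppression from a fixed amount of enzyme shouldn't grow steadily over two hours. So I believe the loss, and that it depends on adding the enzyme preparation.

That preparation may bring more than neprilysin, though. Trace metals, or peroxides from any glycerol or detergent, could oxidise either methionine. Adding 16 Da moves even a 6+ ion by about 2.7 m/z, outside a normal monitoring window, so uncut Elabela would vanish from all three channels. Simply omitting the enzyme also omits those contaminants. A trace of another protease cutting at the arginines would likewise give a slow, steady decline.

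Does angiotensin II help? Its disappearance supports the enzyme being active, but it doesn't identify what removes Elabela. With only 40% lost while a good substrate is consumed entirely, a minor side activity could be enough. Triplicates would reproduce that just as faithfully.

Cleavage by neprilysin remains plausible, but I can't yet call Elabela a substrate. I'd repeat the incubation with a parallel arm containing a selective neprilysin inhibitor such as sacubitrilat, since EDTA would block metal-driven oxidation too. I'd also spend a few injections on full scans of the zero and two-hour samples, looking for fragments versus intact peptide at +16 or +32 Da. I'll accept it as a substrate if fragments appear and the inhibitor prevents both their formation and the loss of parent.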